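Cells called "negative" for a transcription factor can still change in a conditional knockout. In mice, embryonic deletion of Brn3b from melanopsin ganglion cells shrinks the somas and arbors of M1 cells projecting to the suprachiasmatic nucleus (SCN), a population called Brn3b-negative because it survives Brn3b-driven toxin ablation. If you skip such cells or use them as unaffected controls, you miss a phenotype or distort your comparison.

In this knockout, expect M1, the lowest-expressing subtype, to shift the same way as M2 and M4, toward smaller cells with more melanopsin mRNA. Numbers of melanopsin-labeled cells stay the same. Males still entrain at 100 lux, but have lower circadian amplitude, more light-phase activity, and earlier, more variable onsets.

SCN-projecting M1 cells appear to contain a little Brn3b mRNA, more so in ventral retina, though the evidence is thin. One possible explanation is that weak expression yields too little toxin to kill a cell but enough Brn3b to shape it. Alternatively, the population may mix positive cells with truly negative survivors, with the effects arising in the positive cells or indirectly through other subtypes.

Toxin ablation remains valid either way for asking whether the survivors suffice for a behavior. Simple scoring is also enough if you only need period, total activity, or whether these mice entrain. One way to measure how well they entrain is to record wheel running for three weeks under a 12:12 cycle at 100 lux, scoring amplitude, light-phase activity and onsets over the last eight days.

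For other graded factors or tissues, neither the effect nor its direction is established, so check expression before trusting a negative label. First label the target cells. For SCN-projecting cells in Opn4-Cre mice, one option is bilateral SCN injection of 150 nl of a retrograde, Cre-dependent AAV reporter at about 8 × 10^12 GC/mL. Run in situ hybridization on control and knockout tissue in one batch, adding toxin survivors if available, and compare per-cell signals. Confirm deletion, since incomplete excision inflates the knockout background. If most control cells exceed that background, call them low-expressing and test dependence by deletion restricted to them. If only some do, treat the population as possibly mixed. If none do, call expression undetected and consider indirect effects or earlier expression to explain any phenotype.

Above all, include the "negative" cells in your knockout analysis. Count them, compare their morphology at matched positions, and measure the quality of the behavior they support.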